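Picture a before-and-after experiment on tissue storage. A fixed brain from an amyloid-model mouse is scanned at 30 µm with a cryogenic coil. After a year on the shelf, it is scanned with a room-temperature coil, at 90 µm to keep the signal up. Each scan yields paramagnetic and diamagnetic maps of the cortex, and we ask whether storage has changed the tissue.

Even an unchanged brain can seem to have gained iron here. You might expect bigger voxels to cancel both components, but in DECOMPOSE-QSM the paramagnetic mean climbs while the diamagnetic magnitude drops. So crop the first scan's k-space to 90 µm, preserving the field of view. Redo everything from unwrapping through decomposition, with kernels of the same physical size, because averaging finished maps misses the reconstruction bias. Only then compare sessions. The evidence is narrow, so measure your own shift from the two versions of that first scan, and check coil effects separately.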